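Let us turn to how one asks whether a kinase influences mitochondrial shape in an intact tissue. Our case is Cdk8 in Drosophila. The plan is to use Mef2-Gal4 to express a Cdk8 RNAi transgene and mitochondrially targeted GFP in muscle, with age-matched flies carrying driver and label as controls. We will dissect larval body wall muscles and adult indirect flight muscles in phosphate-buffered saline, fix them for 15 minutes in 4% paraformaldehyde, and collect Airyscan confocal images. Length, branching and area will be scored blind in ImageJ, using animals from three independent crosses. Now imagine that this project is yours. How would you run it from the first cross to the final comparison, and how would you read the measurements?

A muscle fibre experiences knockdown for days, but its mitochondria can change shape within minutes. Once dissection begins, it faces injury, a disrupted oxygen supply and saline without fuel. A long wait could fragment mitochondria in both genotypes and hide a difference. A few minutes in saline is unlikely to do so, particularly as the muscle has its own reserves and calcium-free buffer limits contraction. Fixing each animal as it is opened keeps this risk small.

The fibre also keeps responding until fixative arrives. Larval fillets are thin and exposed, so 15 minutes in 4% paraformaldehyde is adequate. Flight muscle is similarly accessible once the thorax is bisected and fibres near the exposed surface are chosen.

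Finally, a second UAS transgene might dilute Gal4 and dim the GFP. With a driver as strong as Mef2, this is unlikely to alter well-resolved outlines appreciably.

The plan can therefore run as proposed. Cross driver and label females to RNAi or background-matched control males at one temperature and density, and confirm knockdown. Collect wandering third instars and adults matched for age and sex, alternating genotypes during dissection. Image the same undamaged muscles at comparable depths, apply one segmentation procedure, and compare per-animal values across the three crosses, separately for each stage. Longer, more branched mitochondria would suggest that Cdk8 normally favours fission or restrains fusion, while shorter, more numerous ones would suggest the reverse. Area helps distinguish altered connectivity from altered mitochondrial content. A second RNAi or rescue would tie the change to Cdk8, though shape alone cannot show direct action.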